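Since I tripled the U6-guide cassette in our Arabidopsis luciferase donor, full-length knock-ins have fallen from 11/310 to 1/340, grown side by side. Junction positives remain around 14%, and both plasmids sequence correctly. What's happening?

My best bet is the extra guide dosage itself. When one cassette already works well, more copies may add no cutting and can reduce precise knock-ins, possibly by interfering with repair. Junction rates hide this, because a junction PCR doesn't show that the whole insert arrived. The effect varies between loci and labs, so check it by comparing indels in about twenty transformants per construct, and rule out these alternatives:

1. If the repeated cassettes lie between the homology arms, they may collapse or misalign during repair in the plant, leaving shortened or rearranged inserts. Move them outside the donor, or use different Pol III promoters and scaffold variants.

2. The construct may have rearranged in Agrobacterium, which sequencing an E. coli prep would miss. Check plasmid recovered from your dipping culture, and retransform if it has changed.

3. Extra guide may be cutting the donor or finished allele, if either retains a recognisable target. Check the sequence and disrupt any surviving PAM or seed.

To distinguish these, take about ten junction-positive failures, test both junctions, and sequence long PCR products made with primers outside both arms. Breakpoints in the repeats indicate recombination, while breaks at the guide target indicate recutting. One good junction with no spanning knock-in product suggests one-sided integration or a concatemer. With an intact construct and unchanged indels, that would fit the dosage explanation.

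For the next transformation, I'd return to the single cassette and judge any redesign by full-length knock-ins. Meanwhile, take your 11 existing knock-ins forward and confirm inheritance.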